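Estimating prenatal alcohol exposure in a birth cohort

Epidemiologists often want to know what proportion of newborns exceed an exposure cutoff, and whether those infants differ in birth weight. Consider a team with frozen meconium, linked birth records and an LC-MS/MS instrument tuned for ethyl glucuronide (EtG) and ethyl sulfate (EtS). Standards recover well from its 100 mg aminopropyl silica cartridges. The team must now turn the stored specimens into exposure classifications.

Elute EtS first with ammonia in acetonitrile, wash with 1% formic acid in methanol, and only then recover EtG with 3%. Ammonia in methanol performs well on standards but carries meconium interferences into the vial. Going straight to 5% formic acid in methanol likewise releases impurities with EtG. Obscured or suppressed peaks can misclassify infants, distorting both prevalence and the birth weight comparison.

Make the solutions fresh, by volume, and preserve this order.

1. Homogenize 200 mg meconium with deuterated standards in 0.5 mL methanol. Add 1 mL acetonitrile and centrifuge. Halving the acetonitrile can cost about half the analyte.
2. Condition the sorbent with 1 mL methanol and then 1 mL of 1% aqueous formic acid. Apply the extract, wash with 1 mL methanol and vacuum-dry for 3 minutes.
3. Recover EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. In this solvent, the sorbent keeps hold of EtG and the interferences.
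4. Remove interferences with 1 mL of 1% methanolic formic acid, followed by 1 mL methanol. Discard these washes and dry for 3 minutes. EtG is still retained.
5. Recover EtG in a second vial with 1 mL of 3% methanolic formic acid.
6. Dry each eluate under nitrogen at 50 °C before combining them in 100 µL of 0.1% aqueous formic acid. Pooling earlier creates ammonium formate, which suppresses ionization.
7. Quantify against matrix-matched calibrators, because matrix effects can persist. Apply a prespecified cutoff, divide the number above it by the number with valid results, and compare birth weights with allowance for confounders.

The evidence covers one sorbent brand, and the gain in cleanliness is only qualitative. Before committing cohort specimens, analyze all fractions from spiked meconium, and reduce the acid wash's strength or volume if it contains EtG. Estimate the remaining matrix effect as 100 × (B/A − 1), where B is the response of blank extract spiked after cleanup and A is the response in solvent.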